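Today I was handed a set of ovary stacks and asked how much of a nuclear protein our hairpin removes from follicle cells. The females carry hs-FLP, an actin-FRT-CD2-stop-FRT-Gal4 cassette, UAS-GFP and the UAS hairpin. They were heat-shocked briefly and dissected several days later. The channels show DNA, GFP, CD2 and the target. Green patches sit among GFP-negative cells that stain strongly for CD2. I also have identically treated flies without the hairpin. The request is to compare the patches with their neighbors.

Can I trust the dark neighbors as controls? That goes wrong when a driver makes a little Gal4 outside its visible reporter pattern, or made it earlier in development. With c587, for instance, cap cells can lose a protein without ever looking green in the adult.

Here, though, Gal4 production depends on a permanent DNA excision. The neighbors are strongly CD2-positive and GFP-negative, so they retain the stop cassette, as did all their ancestors. They have had no Gal4 to drive the hairpin. Hairpin silencing in flies is also essentially cell-autonomous. The requested comparison is sound, and I will do it in the ordinary way.

1. I will choose undamaged egg chambers of comparable stage that contain both a green patch and CD2-positive cells, checking that the target channel is not saturated.

2. I will outline nuclei in the DNA channel with the target channel hidden, then assign them to clone or neighbor using GFP and CD2.

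3. I will match main-body follicle cells with other main-body cells at a similar imaging depth, so that cell identity and light loss do not distort the comparison.

4. I will measure mean target intensity in each nucleus and subtract background, estimated the same way for both groups.

5. For each egg chamber, I will divide the corrected clone mean by the corrected neighbor mean. That gives the fraction remaining, and one minus that value gives the fraction removed.

6. I will repeat the calculation in the flies without the hairpin, where the ratio should be near one.

7. I will average chambers within each female and report the mean and spread across females, since nuclei from one animal are not independent replicates.

In the figure, the GFP boundary can serve as the boundary of the cells undergoing Gal4-driven RNAi.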